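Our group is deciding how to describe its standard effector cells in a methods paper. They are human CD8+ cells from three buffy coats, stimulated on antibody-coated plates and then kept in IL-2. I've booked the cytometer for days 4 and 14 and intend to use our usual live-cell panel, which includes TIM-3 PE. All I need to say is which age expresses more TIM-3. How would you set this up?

Add a permeabilized measurement, or you could rank the ages backward. Day 14 cells may display less TIM-3 yet contain more, with much of it held internally. Surface-stain duplicate samples, then fix, permeabilize and block both. Restain one with the same PE conjugate, titrated against TIM-3-negative cells, to obtain the total. For each buffy coat, calculate late over early from background-corrected medians, once for surface and once for total, and state both in the paper. The supporting evidence is slim, so check the direction by blotting whole-cell lysates.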